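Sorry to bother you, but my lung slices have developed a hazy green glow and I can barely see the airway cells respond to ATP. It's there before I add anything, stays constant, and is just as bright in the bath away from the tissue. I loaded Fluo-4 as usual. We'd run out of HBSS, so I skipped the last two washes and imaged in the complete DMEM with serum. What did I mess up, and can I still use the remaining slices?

The glow is almost certainly coming from the bath, and your remaining slices are very likely fine. Complete DMEM contains riboflavin and serum components that fluoresce green. Skipping the washes probably added to it, because serum esterases cleave leftover Fluo-4 AM, and the freed dye lights up in the medium's calcium. Both bury the cells' response under a steady background.

Wash the slices three times for five minutes in warm, serum-free buffer without phenol red, then rest them for 15 to 20 minutes and image in a fresh change. Rinse the chamber too. If you can't borrow HBSS with calcium and magnesium, make a saline with 140 mM NaCl, 5 mM KCl, 2 mM calcium chloride, 1 mM magnesium chloride, 10 mM HEPES and 10 mM glucose, adjusted to pH 7.4 with NaOH. Serum-free FluoroBrite with HEPES also works well, particularly for longer sessions.

Try one slice first with your usual ATP dose, or 100 µM for a strong positive control. A dark bath and a clear response mean you can carry on. If you want to know which cause dominated, compare drops of saline, fresh complete DMEM and the used bath at the same settings. Fresh DMEM shows the medium's contribution, and any extra brightness in the used bath is mostly dye.

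If the background clears but the cells are dim, they have probably lost dye while waiting. Reload in serum-free buffer, adding 1 to 2.5 mM probenecid if leakage persists. Slices kept overnight in culture medium will need reloading anyway, and beating cilia are a quick sign that they're still healthy. Give any that have already seen ATP at least 15 to 20 minutes after washout, as the receptors desensitise.

Keep the hazy recordings out of your amplitude comparisons. Subtracting the bath signal may recover response timing, but it won't remove the added noise.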